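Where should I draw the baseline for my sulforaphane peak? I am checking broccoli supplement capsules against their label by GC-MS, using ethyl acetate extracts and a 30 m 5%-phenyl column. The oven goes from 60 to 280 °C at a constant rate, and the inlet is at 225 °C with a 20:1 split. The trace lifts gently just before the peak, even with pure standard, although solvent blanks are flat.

Before integrating, extract m/z 113 for the whole standard run and look at the spectrum under that lift. If it matches 3-butenyl isothiocyanate, your analyte is decomposing as it travels through the column. The product starts from many points along the way, so it spreads out, and checking its normal early peak misses it. No choice of baseline recovers that loss.

Insert a 150 °C plateau, initially 14 minutes with helium at 1.5 mL/min, and make sure sulforaphane finishes eluting before heating resumes. Go cooler if the lift persists. Leave your inlet alone, and keep the transfer line at 250–290 °C.

When the standard's trace is level, divide the early product peak's area by the combined product and sulforaphane areas, aiming below 0.01. Recalibrate using an internal standard. Evidence on how much different columns lose is thin, so compare relative responses before and after the change.

A low capsule result alone will not disprove the label, since this assay sees neither glucoraphanin nor protein-bound sulforaphane.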